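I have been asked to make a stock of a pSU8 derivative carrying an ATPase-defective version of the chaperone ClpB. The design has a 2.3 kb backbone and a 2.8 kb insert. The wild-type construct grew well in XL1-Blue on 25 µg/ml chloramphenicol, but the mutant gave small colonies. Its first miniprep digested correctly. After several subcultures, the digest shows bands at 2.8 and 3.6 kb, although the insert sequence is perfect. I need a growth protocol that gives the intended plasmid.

My first instinct is to tighten selection and watch for deletions, but nothing is missing. The insert is still 2.8 kb, and the backbone has gained 1.3 kb. That is the size of IS10, which XL1-Blue carries in Tn10.

In these vectors, chloramphenicol can select copies with IS10 about 50 bp before the cat start codon. Its outward-facing promoters probably help burdened cells resist the drug. Even 25 µg/ml can do this, and more should favour it further. The healthy wild-type construct is no reassurance, since one amino acid substitution can make the difference.

The main thing I must change is therefore the dose.

1. I will verify the first miniprep, save some as a reference, and retransform using about 10 µg/ml in every plate and broth. Lowering the dose on the altered culture would not remove the element.
2. I will check that this suppresses untransformed cells, raising it only as far as needed. I will minimise passages and use a verified IS10-free host if available. DH5α is no guarantee, because IS10 has been reported there too.
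3. I will separate insert from backbone with enzymes that do not cut IS10. A 2.3 kb backbone passes, 3.6 kb is suspect, and both together mean a mixture.
4. I will amplify across the cat promoter and sequence the product, looking for IS10 flanked by a 9 bp duplication. Our insert reads could never have shown it.
5. I will passage separate test cultures at 10 and 40 µg/ml, diluting 1:1000 daily for six days, and compare daily minipreps with the starting DNA and a stable control plasmid.

That last check matters because the evidence on dose is thin. Mild selection only reduces the risk, so I will screen the final stock and restart from an unaffected clone if it has changed.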